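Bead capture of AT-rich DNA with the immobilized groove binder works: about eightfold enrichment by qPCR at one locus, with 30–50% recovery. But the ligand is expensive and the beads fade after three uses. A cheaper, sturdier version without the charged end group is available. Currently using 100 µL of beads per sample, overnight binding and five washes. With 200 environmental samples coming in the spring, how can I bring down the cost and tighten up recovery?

I'd keep the current ligand and use much less of it. The charged end group probably supplies a good part of the affinity, so the cheaper version could cost you recovery. If that group sits in the minor groove, it may also exclude GC sites, so removing it could weaken or possibly reverse the AT preference.

- Titrate 10, 25, 50 and 100 µL of beads against a real extract in triplicate. If 10 to 25 µL suffices, use them once, which costs less than three uses of 100 µL and prevents carryover.
- Run qPCR on the flow-through, washes and eluate. For flow-through losses, reduce the salt or binding volume. For wash losses, try three quick washes. If DNA stays on the beads, elute twice with warm, high-salt buffer, then clean up. Retained DNA may also explain the fading.
- Compare two hours of binding with overnight.
- Standardize input mass and fragment length, remove humics, and use low-bind tubes with 0.05% Tween 20.
- Spike every sample with AT-rich and GC-rich controls to track recovery and selectivity.

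Include a small batch of the cheaper ligand in that pilot, at your usual salt and a lower one. Check several loci spanning a range of GC content, since one cannot establish selectivity. Switch only if enrichment holds, GC-rich loci stay depleted and the cost per sample falls. Otherwise, order one lot of the current ligand for all 200 samples, plus 20% for repeats.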